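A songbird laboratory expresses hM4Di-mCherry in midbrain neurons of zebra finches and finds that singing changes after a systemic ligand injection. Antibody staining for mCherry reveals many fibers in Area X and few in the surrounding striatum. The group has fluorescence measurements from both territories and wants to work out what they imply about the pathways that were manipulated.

Signal above background is roughly S = A × r, where A is the amount of transduced axon and r is receptor per unit of axon. Antibody amplification multiplies S but leaves r unknown. A low S can therefore mean either few axons or little receptor in each. Systemic ligand acts on cell bodies, so the outputs at risk follow A, even where r approaches zero.

To estimate A, use a label independent of receptor trafficking. Express unfused mCherry under matched conditions, verify similar cell-body labeling, and process sections identically. Count any wider territory as potentially inhibited.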